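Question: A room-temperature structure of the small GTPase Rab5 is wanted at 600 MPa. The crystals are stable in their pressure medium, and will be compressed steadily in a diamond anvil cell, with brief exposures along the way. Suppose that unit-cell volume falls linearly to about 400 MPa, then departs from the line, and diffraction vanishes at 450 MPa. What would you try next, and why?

Model answer: The bend in the volume curve suggests a structural transition, entered while pressure is still rising. When the units of a lattice are forced to change faster than they can cooperate, they probably adopt assorted conformations and cease to scatter in phase. The loss at 450 MPa may therefore reflect the compression history, and understate the usable range.

I would try incubating a fresh crystal overnight well below the transition. This placement comes from experience with Ras, where it can double the accessible pressure, and it remains to be tested for Rab5. Two-thirds of the threshold gives a first guess of 300 MPa, safely within the linear region. After 12–16 hours there, I would confirm the pressure, climb to 600 MPa and collect once the lattice is stable. Good diffraction would show that 450 MPa is no intrinsic limit. Failing that, I would give another crystal a longer hold or a different holding pressure.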